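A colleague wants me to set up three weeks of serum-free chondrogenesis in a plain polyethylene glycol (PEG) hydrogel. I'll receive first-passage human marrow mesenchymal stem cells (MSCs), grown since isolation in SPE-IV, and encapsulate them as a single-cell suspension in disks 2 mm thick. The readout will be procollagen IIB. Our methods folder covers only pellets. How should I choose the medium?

These cells will have neither neighbours to touch nor a material to adhere to. A recipe developed where they had each other tells me little about that state, since losing attachment may increase their dependence on soluble support.

Agarose is similarly nonadhesive, and there insulin-transferrin-selenium pellet medium can fail to keep such MSCs alive, despite sustaining chondrocytes. The cause is unsettled, so PEG is merely suspect. Still, copying the folder's recipe could make me discard a usable material.

In agarose the remedy, on limited evidence, is 5% SPE-IV throughout induction, which maintains survival and permits differentiation. I'll try pellet medium with and without that addition on the MSCs themselves in PEG. If the benefit transfers, live/dead staining of intact gels around day 10 should favour the supplement. I'll then confirm procollagen IIB at day 21 before adopting it.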